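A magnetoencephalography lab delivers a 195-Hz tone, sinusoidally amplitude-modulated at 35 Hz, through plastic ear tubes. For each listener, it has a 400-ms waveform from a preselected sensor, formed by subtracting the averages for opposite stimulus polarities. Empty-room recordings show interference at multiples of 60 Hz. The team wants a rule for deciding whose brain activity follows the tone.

Begin with the sound. For carrier fc, modulation rate fm and depth m,

[1 + m cos(2πfm t)] cos(2πfc t) = cos(2πfc t) + (m/2) cos[2π(fc − fm)t] + (m/2) cos[2π(fc + fm)t].

Neurons can therefore lock to 160, 195 or 230 Hz. The sensor sums fields from several generators whose relative phases depend on frequency. Their contributions can cancel at the carrier while surviving at a sideband, even though that sideband is acoustically weaker. Hence a carrier-only test can miss a normal response.

All three frequencies avoid the interference, giving K = 3 targets, and each completes whole cycles in the unpadded window.

Under locally flat Gaussian noise, each Fourier bin's power is proportional to a chi-squared variable with two degrees of freedom. The ratio R of target power to the mean of M neighboring noise bins thus follows F(2, 2M), so

P(R > r) = (1 + r/M)^(−M).

Setting this to 0.05/K gives r = M[(K/0.05)^(1/M) − 1], or 4.39 for M = 30. Count a response when any target exceeds r, provided a clamped-tube run shows no leakage, which would also contain sidebands.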